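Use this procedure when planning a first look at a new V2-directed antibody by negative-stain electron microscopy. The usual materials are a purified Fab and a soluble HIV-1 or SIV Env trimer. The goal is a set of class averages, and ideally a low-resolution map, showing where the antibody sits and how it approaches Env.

The same V2 Fab can occupy only lone protomers with one Env and whole trimers with another.

1. If you see only bound protomers, turn to stabilized CH505.N156Q SOSIP, particularly when removing the N156 glycan improves neutralization. Stopping early could forfeit a structure.
2. Verify PGT145 recognition before choosing that affinity column, since certain N156 mutants barely bind.
3. Inspect the trimer alone by EM, because non-native particles would confuse the result.
4. Once it looks intact, add Fab and image again. If the classes show bound trimers, reconstruct those.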